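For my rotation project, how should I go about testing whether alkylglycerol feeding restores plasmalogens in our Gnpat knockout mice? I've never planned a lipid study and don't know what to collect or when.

I'd feed 2% batyl alcohol by weight in chow for eight weeks, then measure plasmalogens by LC-MS/MS. It enters the pathway downstream of Gnpat, so expect substantial recovery in red cells, liver and heart, but little in brain.

Use knockouts and wild-type littermates, each on supplemented or matched control chow, with five or six per group, balanced for sex and spread across cages. Check animal approval, diet delivery and mouse availability now, since knockouts can be scarce. If time is tight, four weeks should show a peripheral response.

Weigh weekly and collect about 50 µL of EDTA blood at baseline and weeks two, four and eight, separating plasma and washing the red cells. Finally, perfuse with saline and snap-freeze liver, heart, kidney and brain for storage at −80 °C.

Ask your lipid core to extract about 20 mg per tissue in random order, with the antioxidant BHT and a deuterated plasmalogen standard. Avoid acid, which destroys plasmalogens. Report totals and individual species, because batyl alcohol mainly restores those with an 18:0 ether chain. If you only need totals, GC measurement of dimethyl acetals is a good alternative.

Before starting, practice on spare wild-type and untreated knockout tissue. The knockout should have almost none, so a substantial signal suggests a misassigned peak.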